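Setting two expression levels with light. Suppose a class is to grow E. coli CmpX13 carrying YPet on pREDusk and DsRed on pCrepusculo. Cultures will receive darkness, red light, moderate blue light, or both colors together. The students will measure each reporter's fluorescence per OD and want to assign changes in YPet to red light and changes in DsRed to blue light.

That assignment is correct. Trouble arises when pCrepusculo shares a cell with pREDawn, where the blue circuit's reporter is lower without red light than with it. These cultures carry pREDusk, and at moderate blue intensities each reporter in this pairing follows only its own color.

Subtract the blanks, divide each fluorescence by OD, and compare each illuminated culture with the dark one. Red should lower YPet, blue should lower DsRed, and both colors together should lower both. Treat the channels as independent and report the two responses without any correction.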